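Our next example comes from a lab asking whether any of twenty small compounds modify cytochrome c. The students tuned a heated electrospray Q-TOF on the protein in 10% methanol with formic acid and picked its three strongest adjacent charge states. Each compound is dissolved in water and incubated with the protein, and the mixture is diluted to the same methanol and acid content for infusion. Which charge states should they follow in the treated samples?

They should follow the three they picked. When would I tell you otherwise? I would if the samples brought in DMSO that the tuning solution lacked. At roughly 5–15%, DMSO can lower the charge of even an acid-unfolded protein in a heated source, by two or three charges near 15%. Labs disagree about that effect, so you would check it with a control at the actual concentration. But these stocks were made in water, and the samples spray from the tuning solvent. Keep the selection and run the compounds.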